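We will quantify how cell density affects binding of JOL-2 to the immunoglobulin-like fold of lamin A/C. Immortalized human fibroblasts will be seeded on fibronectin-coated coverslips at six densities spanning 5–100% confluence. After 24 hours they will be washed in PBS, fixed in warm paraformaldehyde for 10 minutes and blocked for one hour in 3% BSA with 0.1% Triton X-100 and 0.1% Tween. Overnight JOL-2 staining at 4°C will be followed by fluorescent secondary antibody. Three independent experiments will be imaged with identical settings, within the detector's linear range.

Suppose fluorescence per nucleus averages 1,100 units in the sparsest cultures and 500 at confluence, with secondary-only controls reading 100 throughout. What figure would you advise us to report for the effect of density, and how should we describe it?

I first need to remove the signal that does not come from JOL-2. The secondary-only reading is 100 throughout, so the specific signals are 1,000 in sparse cultures and 400 at confluence. Their ratio is 0.40, whereas the raw readings would understate the fall as about 55%. Fixed settings and a linear detector make that ratio meaningful.

Could fixation have created the difference? Paraformaldehyde can mask epitopes, but a uniform loss would cancel in the ratio. To explain this result, it would have to leave 2.5 times as much epitope available in sparse cells as in confluent ones. Both are thin monolayers receiving the same large excess of fixative, followed by an hour in detergent, so unequal treatment on that scale seems unlikely. If crosslinking captures a different lamin conformation or set of neighbours in crowded cells, that is still a density-dependent difference in the cells. Stating the fixation method covers this adequately.

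I also wonder whether the number could be read as a loss of lamin A/C protein. Antibody binding depends on both abundance and epitope accessibility, and either could produce a change this large. This experiment does not separate them, but the stated aim is to measure binding, so that limits only the wording. An immunoblot or an antibody against another region would be needed to assign a cause.

I would report a 60% decrease, describing it as follows: "Background-subtracted nuclear JOL-2 immunofluorescence in paraformaldehyde-fixed fibroblasts was 60% lower at confluence than at about 5% confluence (400 versus 1,000 units, a 2.5-fold difference)." I would show all six densities, give the uncertainty across the three experiments, and state whether intensity was mean or integrated per nucleus. I would call it reduced JOL-2 labelling, without claiming less lamin A/C or a particular structural change.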